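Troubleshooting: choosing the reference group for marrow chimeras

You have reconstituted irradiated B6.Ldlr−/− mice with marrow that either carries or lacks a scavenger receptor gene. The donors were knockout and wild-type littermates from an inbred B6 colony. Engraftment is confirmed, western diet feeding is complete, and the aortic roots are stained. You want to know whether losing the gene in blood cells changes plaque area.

Use the wild-type recipients of this experiment's control marrow, meaning the mice given gene-intact cells, as your reference. Subtract their mean area from the knockout-graft mean and report a confidence interval.

Extra groups matter when donor strains differ, since BALB/b resistance can apparently mask harm from alloreactive T cells. That calls for same-donor marrow with and without T cells, checked against a syngeneic pair. Your donors are B6 littermates, so no such strain difference exists, and you can proceed. Transplant findings vary among labs, so confirm yours in another cohort.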